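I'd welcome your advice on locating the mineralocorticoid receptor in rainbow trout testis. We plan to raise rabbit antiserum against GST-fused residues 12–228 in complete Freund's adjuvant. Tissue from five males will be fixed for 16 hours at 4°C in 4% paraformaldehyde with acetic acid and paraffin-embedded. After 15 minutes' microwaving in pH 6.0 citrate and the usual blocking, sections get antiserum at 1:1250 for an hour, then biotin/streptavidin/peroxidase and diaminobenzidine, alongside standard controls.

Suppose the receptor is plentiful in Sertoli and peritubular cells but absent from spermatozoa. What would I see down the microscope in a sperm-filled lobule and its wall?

I'll start with what else is in the antiserum. The rabbit will also make antibodies to GST and to the mycobacteria in Freund's adjuvant, and a preimmune control wouldn't contain those. However, the usual GST tag comes from a schistosome and is only distantly related to trout GSTs, and healthy testis should offer no mycobacteria. I wouldn't expect either to dominate, although absorbing the serum with GST alone and with the fusion protein would separate tag from receptor reactivity.

Next I wonder about simple sticking. Packed sperm heads offer dense DNA and basic protamine, and aldehyde-fixed tissue can hold serum proteins or detection reagents. To mislead me, that would have to rival the signal from a plentiful antigen. After blocking, with serum at 1:1250 for only an hour, I'd expect a faint haze at most, and anything stronger should appear in the non-immune or no-primary controls.

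Then I consider the processing. Paraformaldehyde masks epitopes and acetic acid precipitates nucleoproteins, but overnight cold fixation followed by citrate retrieval should leave a polyclonal serum plenty to recognise across some 200 residues. Microwaving can also expose endogenous biotin, and the nucleated red cells can develop diaminobenzidine. The usual blocks should limit both, and any remainder would appear without primary antibody, so neither should pass for receptor.

I'd therefore expect a brown rim around an unstained centre. The lumen would be packed with tiny sperm heads free of specific brown product, appearing blue if you counterstain with haematoxylin. The thin Sertoli lining would be brown, as would the flattened peritubular cells just outside it, with nuclear staining, cytoplasmic staining or both. In a distended lobule those two layers may merge into one narrow, locally interrupted line, while matched control sections should lack that brown outline.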